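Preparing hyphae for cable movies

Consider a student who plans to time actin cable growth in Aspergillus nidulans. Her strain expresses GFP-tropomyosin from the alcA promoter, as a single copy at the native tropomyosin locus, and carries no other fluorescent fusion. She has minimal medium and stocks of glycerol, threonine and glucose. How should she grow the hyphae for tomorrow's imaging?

The usual glycerol medium is appropriate. Trouble arises with ectopically integrated, alcA-driven Lifeact, where glycerol can permit enough expression to slow cables about sixfold. Such strains call for 2% threonine plus 0.01% glucose to lower the dose. Her marker, however, is single-copy tropomyosin at its own locus, for which glycerol matches native-promoter expression. In the mixed medium she would see no clear cables. She should therefore grow the hyphae overnight at 28°C in minimal medium with 2% glycerol, film them and measure the cables that are in focus.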